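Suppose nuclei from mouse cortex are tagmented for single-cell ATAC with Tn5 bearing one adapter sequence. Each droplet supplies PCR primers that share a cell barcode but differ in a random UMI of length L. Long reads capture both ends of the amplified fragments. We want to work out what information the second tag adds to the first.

A primed strand has a 5′ tag and complementary adapters. These can pair, probably letting its untagged 3′ end copy that tag. If a fraction f of dual-barcode molecules forms this way, then before sequencing errors,

P(match) = f + (1−f)4^(−L) ≈ f.

Assuming independent priming wrongly sets f to zero. Expect roughly 0.8, although support comes from one platform. Estimate yours by reverse-complementing one tag and counting near matches against a within-cell shuffle. The second tag is thus usually a normal copy, so keep matched reads and let their tags correct each other.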